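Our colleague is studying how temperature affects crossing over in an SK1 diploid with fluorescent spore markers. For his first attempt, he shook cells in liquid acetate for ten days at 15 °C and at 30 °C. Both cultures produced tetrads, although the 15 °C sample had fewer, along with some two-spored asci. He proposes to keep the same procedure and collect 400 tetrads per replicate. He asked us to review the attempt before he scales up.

He can go ahead in liquid. A reduced yield would call for a change of method if the cells were near their upper temperature limit, around 37 °C for SK1. There, shaken acetate can almost fail while acetate agar still supports good sporulation. His test temperature is 15 °C, however, where the two methods perform about equally. In still colder conditions, liquid can be the better choice, so he has no reason to expect a gain from plates.

The full experiment should run as follows.

1. Grow at least three independent colonies overnight in YPD at 30 °C, and give them all the same pregrowth as in the first attempt.
2. Wash the cells in sterile water and resuspend them at matching densities in the usual acetate medium.
3. Split each culture between 15 °C and 30 °C. Keep flask size, volume and shaking speed equal, and incubate for ten days.
4. Sample promptly, leaving the ascus walls intact so that sister spores stay together.
5. Make two counts of at least 200 cells per flask. Report asci as a fraction of asci plus unsporulated cells, and record the four-spored fraction separately.
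6. Divide 400 by that four-spored fraction to plan the imaging. A fraction of one quarter, for instance, would require about 1,600 cells.
7. Score crossovers in tetrads showing 2:2 segregation of every marker, since a spore that has lost fluorescence can look recombinant.
8. Check viability by dissecting roughly 24 tetrads from each temperature.

Incomplete asci can become more common away from the optimal temperature, so the two-spored asci are no reason to redesign the work. His report should simply state that the crossover and viability estimates describe complete tetrads.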